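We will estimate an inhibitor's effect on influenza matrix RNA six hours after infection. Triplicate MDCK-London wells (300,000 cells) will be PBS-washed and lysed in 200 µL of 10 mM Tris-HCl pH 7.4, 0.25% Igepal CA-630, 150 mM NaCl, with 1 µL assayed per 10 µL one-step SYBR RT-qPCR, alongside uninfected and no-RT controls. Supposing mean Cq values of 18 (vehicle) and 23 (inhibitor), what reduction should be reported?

Let's start with the gap, which is 23 minus 18, or five cycles. If each cycle doubles the product, the inhibitor wells contain one thirty-second as much matrix RNA as the vehicle wells.

Since we haven't purified the RNA, we should ask whether the lysate interferes with the enzymes. Putting 1 µL into 10 µL leaves 0.025% Igepal, 15 mM added NaCl and 1 mM added Tris, all of which reverse transcriptase and polymerase normally tolerate. We also add about 1,500 cells' worth of extract, but the PBS wash removes medium, and this mild lysis leaves nuclei largely intact. Both groups carry the same background, so any modest shared delay cancels on subtraction. To move our answer even two-fold, we would need a whole cycle of extra inhibition in one group, and nothing here makes that likely.

We can also ask whether we simply have fewer cells after treatment. Explaining five cycles that way would require losing about 97% of the monolayer within six hours, which would be obvious. Even a 20% loss would contribute only about a third of a cycle.

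Then we have the assumption of perfect doubling. At 90% efficiency, we would calculate 1.9 to the fifth power, or about 25-fold. That changes the reduction from roughly 97% to 96%, leaving our interpretation intact. Cq values of 18 and 23 are also comfortably within the usual quantitative range.

So, with the uninfected and no-RT controls negative or much later, and the expected melt peak, we report an approximately 32-fold reduction in matrix RNA at six hours, assuming near-100% amplification efficiency. That is about 3.1% of the vehicle level, a 97% or 1.5 log10 reduction.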